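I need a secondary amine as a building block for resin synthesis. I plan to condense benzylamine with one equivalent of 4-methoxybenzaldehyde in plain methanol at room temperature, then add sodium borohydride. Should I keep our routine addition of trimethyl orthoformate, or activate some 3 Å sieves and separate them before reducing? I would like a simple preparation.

Your drying agent is reactive, so it is fair to ask whether it could compete for the compounds it should be helping to join. Such competition is suspected, though unproven, when poorly soluble ω-amino acids are loaded onto indole aldehyde resin in 3:2 acetic acid/methanol. There, sieves give roughly triple the loading.

For that to hurt, side reactions must keep pace with imine formation. You have a soluble free amine and an aromatic aldehyde in methanol without acid. This textbook condensation proceeds readily even with no drying agent, whereas orthoformate generally needs acid to make acetals, and acid or heat to react appreciably with amines.

Keep the orthoformate. Stir until the imine has formed, cool, add the borohydride in portions, and work up as usual.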